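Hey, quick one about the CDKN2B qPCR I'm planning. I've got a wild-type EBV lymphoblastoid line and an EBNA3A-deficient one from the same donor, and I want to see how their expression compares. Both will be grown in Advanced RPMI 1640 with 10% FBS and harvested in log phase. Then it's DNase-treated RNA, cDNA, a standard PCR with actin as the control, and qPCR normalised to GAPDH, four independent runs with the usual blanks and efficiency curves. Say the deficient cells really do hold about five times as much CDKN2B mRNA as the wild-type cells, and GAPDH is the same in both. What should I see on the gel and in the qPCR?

You should see a stronger CDKN2B band from the deficient cells, with similar actin bands, and their CDKN2B should come up about 2.3 cycles earlier in the qPCR while GAPDH stays put. Could having just one line of each undo that? A quirk of either line would matter for attributing the difference to EBNA3A generally, but you're comparing these two lines, and the assay will measure their fivefold difference whatever caused it. So the expectation holds: a ΔΔCt near −2.3 at good efficiency, or roughly fivefold higher expression across your four runs, and a visibly brighter band provided you stop the standard PCR before it plateaus.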